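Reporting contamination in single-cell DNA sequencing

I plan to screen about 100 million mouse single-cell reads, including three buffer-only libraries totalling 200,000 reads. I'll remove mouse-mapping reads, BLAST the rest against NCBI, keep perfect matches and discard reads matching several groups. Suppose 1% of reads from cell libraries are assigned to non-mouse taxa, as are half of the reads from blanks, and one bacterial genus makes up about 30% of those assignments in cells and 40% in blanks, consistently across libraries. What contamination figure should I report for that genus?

I need the right denominator first. The genus accounts for 30% of the 1% assigned to non-mouse taxa, giving 0.3% of cell-library reads, or about 300,000. In blanks it accounts for 40% of half, giving 20%.

Are the blanks too shallow? They provide 100,000 assigned reads, about 40,000 from this genus. They could miss rare contaminants, but easily establish a dominant one, especially with agreement across libraries. Their higher percentage makes sense because no mouse DNA competes for amplification.

What does the method rely on? Subtraction and exact matching work best with a well-assembled host genome and contaminants represented in the database. Mouse meets the first condition, and the blanks argue against misassigned mouse sequence. Sequencing errors, unrepresented strains and shared sequences will lose some true reads, so the count is conservative. Single-cell amplification also means read share need not equal starting DNA share.

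I'd report that about 0.3% of reads from cell libraries were assigned to this genus under strict matching, representing 30% of non-mouse assignments, and give the range across libraries. I'd list the blanks' 20% separately as evidence of a likely reagent or handling source, without subtracting it or applying it to the cells.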